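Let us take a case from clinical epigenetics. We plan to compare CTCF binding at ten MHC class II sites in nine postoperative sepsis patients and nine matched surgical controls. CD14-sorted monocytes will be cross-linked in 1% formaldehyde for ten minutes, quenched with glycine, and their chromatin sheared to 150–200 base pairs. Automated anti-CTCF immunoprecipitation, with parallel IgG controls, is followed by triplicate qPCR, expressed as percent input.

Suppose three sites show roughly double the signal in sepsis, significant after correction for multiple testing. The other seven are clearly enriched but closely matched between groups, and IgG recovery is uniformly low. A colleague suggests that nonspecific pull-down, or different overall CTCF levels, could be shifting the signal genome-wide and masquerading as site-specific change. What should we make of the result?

Your colleague's two mechanisms both make predictions that you can check against these data. Nonspecific pull-down would have to contribute about as much as the entire control signal to double recovery at a site. It should then raise the IgG recovery and add signal at the other loci as well. With IgG uniformly low and seven sites matched, background on that scale is very unlikely.

A difference in overall CTCF abundance, or in cross-linking or immunoprecipitation efficiency, deserves a thought because percent input doesn't correct for it. But a general twofold shift should also move the other seven sites, which were measured in the same immunoprecipitates. Because they are clearly enriched, their agreement is informative and isn't simply two groups sitting at the detection floor. They serve as good internal controls.

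One version of the objection is that those seven are already saturated, so extra CTCF fills only three weaker sites. That would require a substantial rise in available CTCF and a fairly clean division in occupancy, with none of the seven responding appreciably. Nothing you describe points to it, and you can see from your existing values whether the three are distinctly the weakest in controls. Even then, binding really would have risen at those sites and not the others, so this would be an explanation for the selectivity you measured.

I would take the result as it stands: monocytes from the sepsis patients show a selective, roughly twofold increase in CTCF occupancy, as measured by ChIP, at three of the ten MHC class II sites tested. A uniform genome-wide shift doesn't account for that pattern. Report all ten sites with their IgG values, so that readers can see the internal comparison. What drives the increase, whether other sites in the genome change, and whether it alters HLA class II expression are separate questions.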